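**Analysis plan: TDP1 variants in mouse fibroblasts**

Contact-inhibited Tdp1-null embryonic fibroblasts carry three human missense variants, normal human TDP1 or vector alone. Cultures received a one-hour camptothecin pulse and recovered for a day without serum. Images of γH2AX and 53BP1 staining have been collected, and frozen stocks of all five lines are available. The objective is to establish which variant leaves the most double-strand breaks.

Neutral comets will determine the ranking and will cover all five lines, particularly any whose staining returns to baseline. The two markers share a pathway and can vanish together from still-broken DNA in one genotype while persisting in another, inverting the order.

The endpoint will be treated minus vehicle mean tail moment at 24 hours, also expressed relative to its washout value, from at least three independent experiments at a nonsaturating dose. Apoptotic comets will be counted separately, and indistinguishable lines will tie. Since evidence for inversion is limited, foci will be checked against tails under identical conditions.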